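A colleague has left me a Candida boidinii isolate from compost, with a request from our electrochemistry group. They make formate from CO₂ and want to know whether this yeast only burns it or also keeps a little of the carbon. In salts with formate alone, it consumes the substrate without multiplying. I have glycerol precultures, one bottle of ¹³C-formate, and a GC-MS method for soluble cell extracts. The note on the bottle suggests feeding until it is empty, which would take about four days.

Emptying the bottle could give them a false "only burns it". Soluble metabolites are constantly replaced, so their label reflects recent assimilation. Formate is a poor fuel, worth one NADH, and keeping its carbon takes both ATP and reductant. As resting cells run down, carbon from their unlabelled biomass probably displaces the tracer. By the third day most pools may have lost enrichment, perhaps sparing methionine, even with formate still present.

I'll aim for about 24 hours and spend the spare tracer on replicates. My bench plan follows.

1. I'll split the washed cells between labelled and ordinary formate, both at 30 mM.
2. At intervals of 5 to 12 hours, I'll measure what remains and replenish it. The concentration lost since the last feed, divided by time and cell density, gives specific consumption. If that slumps before the day is up, I harvest on the spot.
3. Besides the main harvest, I'll draw a portion at 2 hours to see where carbon enters, and leave another until day three.
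4. I'll stop metabolism with 60% methanol at about −27 °C, collect the cells by rapid filtration, and release the metabolites with hot 75% ethanol.
5. I'll correct the spectra for natural isotopes, leaving the metabolite's own carbons uncorrected, and divide each isotopologue by the summed area. Controls must fall within 5% of the theoretical pattern. A positive needs an M+0 decrease from the control larger than both the observed control error and the replicate spread.
6. I'll start with serine and methionine, especially fragments missing the carboxyl carbon. Label there argues for direct use of formate, while carboxyl-only label might be recaptured ¹³CO₂.

Little evidence lies behind the one-day guideline, and it comes from a different yeast. The starvation explanation is also unconfirmed. Comparing my day-one and day-three portions will show whether this isolate loses label, and how much.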